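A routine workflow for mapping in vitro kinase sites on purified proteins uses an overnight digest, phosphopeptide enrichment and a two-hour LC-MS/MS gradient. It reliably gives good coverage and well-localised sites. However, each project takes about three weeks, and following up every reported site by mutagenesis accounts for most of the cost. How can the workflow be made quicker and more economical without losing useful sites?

The biggest saving comes from mutating fewer sites. Enrichment detects trace phosphorylation so well that correctly identified sites may be barely occupied or, even on bacterially expressed protein, present without any added kinase. A few extra injections can sort these out much more cheaply than cloning.

- Include a substrate-plus-ATP control with no kinase, and ideally a kinase-dead one too, and take early and late samples, such as 5 and 30 minutes. Process everything identically and in triplicate, since a single control can miss sporadic background sites. Not every lab sees this background, so check it for each preparation. Prioritise sites whose peak areas rise reproducibly with time and reach roughly five to ten times the control.
- Inject some digest without enrichment. Loss of the unmodified peptide gives a rough occupancy for major sites, whereas phosphopeptide intensities alone rank them poorly because peptides ionise differently. Intact mass or a Phos-tag gel shows the overall extent of phosphorylation.
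- Order the best three to five sites as synthesised single mutants, together with one combined mutant, and test the combined one first. If it loses nearly all the kinase-dependent signal, the major sites are accounted for. If not, map that mutant to find the remainder.

The analytical steps can also be shortened, although this saves hours or days rather than weeks.

- A 30 to 45 minute gradient is usually ample for a purified protein, and it frees the instrument time for the controls.
- A two to four hour trypsin/Lys-C digest at 37 °C and about 1:20 enzyme to protein generally suffices. Keep the overnight digest if it suits the working day or missed cleavages increase.
- Enrichment can be dropped for well-phosphorylated substrates, but keep it when occupancy is low or unknown.

Before switching, try the new workflow on two completed projects and check that it recovers and shortlists the sites that proved useful. Keep lower-ranked sites on a reserve list, and promote any that are conserved or seen in cells, since a weak site in vitro can still matter when it needs priming or a binding partner.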